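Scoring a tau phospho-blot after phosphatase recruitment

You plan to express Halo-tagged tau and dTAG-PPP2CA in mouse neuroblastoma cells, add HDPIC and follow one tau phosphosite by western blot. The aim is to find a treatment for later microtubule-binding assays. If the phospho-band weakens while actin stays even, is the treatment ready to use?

Measure total tau first, because actin cannot reveal target loss. HDPIC and PhosTAC7 deplete TFEB-Halo in U2OS cells without its dephosphorylation shift, so TFEB calls for bromoTAG, dTAG and BDPIC. Whether depletion extends to your system isn't established.

Give cells expressing Halo-tau without tagged phosphatase either vehicle or your top dose for the planned time. On one blot, compare total tau, including all bands and smear, against actin. A drop means depletion.

Keep the pairing if tau is preserved and, in recruitment experiments, phospho-tau divided by total tau falls only with compound and active PPP2CA, using H118Q as the inactive control.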